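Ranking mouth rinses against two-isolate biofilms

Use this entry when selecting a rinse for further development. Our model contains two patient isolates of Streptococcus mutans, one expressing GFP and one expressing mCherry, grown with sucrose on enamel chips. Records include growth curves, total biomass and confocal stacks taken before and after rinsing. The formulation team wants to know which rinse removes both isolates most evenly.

1. Prepare each isolate in both colors before testing rinses. An mCherry construct can cause clumping in only one isolate, which could distort removal.

2. Image the four strains singly beside their unlabeled parents, counterstained alike, in three or more independent experiments. Matching growth and biomass cannot certify structure, and evidence is too limited to predict which isolates are affected.

3. Disqualify strains whose architecture consistently differs from the parent beyond replicate variation, because the ranking could reflect their labels.

4. Rank rinses using only a passing green and red pair. If none exists, replace the reporter or vector.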